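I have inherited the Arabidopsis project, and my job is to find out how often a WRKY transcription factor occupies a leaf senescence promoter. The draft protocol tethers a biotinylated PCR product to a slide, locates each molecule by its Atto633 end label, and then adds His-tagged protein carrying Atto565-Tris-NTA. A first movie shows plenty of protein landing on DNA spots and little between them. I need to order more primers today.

Counting every landing could overstate occupancy, because Atto633 reportedly attracts Atto565-Tris-NTA. Those false events would sit exactly on DNA, beyond the reach of background subtraction. Bleaching leaves remnants that might still stick, so I'll cut the dye off.

My labeled primer gets an NdeI site, absent elsewhere in the template, about six bases from its 5′ end. I'll map positions, digest in the chamber, wash, exclude spots still glowing, and only then add protein. The evidence is qualitative, so I'll compare cut and uncut control DNA with labeled protein and free label.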